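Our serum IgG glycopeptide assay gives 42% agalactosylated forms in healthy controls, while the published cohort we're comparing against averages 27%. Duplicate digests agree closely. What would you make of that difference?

I'd first suspect a difference in cohort or method, since close duplicates only establish precision. Agalactosylated IgG rises markedly with age, so 27% suits young adults and 42% is plausible in older ones. Compare age and sex first.

Next, match the calculation. Released glycan studies pool all subclasses and include highly galactosylated Fab glycans, while IgG2 Fc is less galactosylated than IgG1. Omitting or under-detecting sialylated forms also inflates your percentage.

To separate these, run a commercial pooled IgG by your assay and the published method. Agreement points to your donors, so use matched controls. If yours reads high, apply response factors and check for agalactosylated signal exactly under larger glycoforms, which calls for gentler source settings. Depending on the instrument, desolvation heat and gas flow may matter more than cone voltage, so see which shrinks that signal's share. Without access to their method, check against NISTmAb's published profile.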